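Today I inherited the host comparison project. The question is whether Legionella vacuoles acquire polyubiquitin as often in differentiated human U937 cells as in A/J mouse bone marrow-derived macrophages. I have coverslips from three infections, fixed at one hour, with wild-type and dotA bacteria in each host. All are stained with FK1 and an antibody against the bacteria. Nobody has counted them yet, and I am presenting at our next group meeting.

These coverslips will probably do, since both hosts usually give about 55–80% positive wild-type vacuoles when intact. Still, a ring only shows if it outshines the cytosolic polyubiquitin, so simple counting can run low. Reports of that conflict for U937 and remain unconfirmed for fly Kc167 cells, so I'll look for myself. Does wild type clearly differ from dotA in each host? If so, I count as they are. Should bright cytosol swamp wild-type rings, I'll repeat both hosts, breaking cells gently, pelleting nuclei, and staining vacuoles from the supernatant.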